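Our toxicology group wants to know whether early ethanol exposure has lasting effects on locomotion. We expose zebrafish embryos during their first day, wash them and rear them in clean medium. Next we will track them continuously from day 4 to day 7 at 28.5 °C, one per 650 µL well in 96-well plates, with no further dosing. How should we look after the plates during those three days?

Most people would leave the wells uncovered and add water daily, but that gives your fish a second exposure in the form of fluctuating salt. If a fifth of the water evaporates, concentration climbs by a quarter, then drops abruptly at the refill.

Because your dosing is finished, you can seal the plates. Fill to about the rim, dry the top surface and lay optical qPCR film across from one edge, pressing around each well. Although this looks likely to deprive larvae of oxygen, they show no evident harm at these ages and volumes.

Some wells will trap air, which interferes with tracking. Include extra animals in every exposure group, and omit wells with bubbles or leaks, checking at loading and again afterward. Calibrate detection with the film in place, in light and darkness, then leave everything closed.

Activity reportedly holds up longer this way, although steadier salinity is only the likely reason. If unexposed controls fade, examine health, temperature and sealing, and run siblings in sealed and refilled plates.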